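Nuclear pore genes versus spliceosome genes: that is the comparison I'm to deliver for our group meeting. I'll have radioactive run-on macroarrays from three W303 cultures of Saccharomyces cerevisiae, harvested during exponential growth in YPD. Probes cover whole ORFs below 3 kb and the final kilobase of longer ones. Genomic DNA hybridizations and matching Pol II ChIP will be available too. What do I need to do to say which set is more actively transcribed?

My first thought is to compare DNA-normalized medians, but many nucleoporin ORFs are very long. In this assay, signal falls with ORF length more steeply than Pol II ChIP signal does, even after division by genomic DNA. I could end up calling the pore genes quiet because of their size. Removing the jump at 3 kb would leave that slope in place.

So I'll normalize to genomic DNA, average the cultures, and turn both assays into log2 values and then z-scores. Using all measured genes, I'll fit lowess curves against length with a 20% span, one per assay within each probe class. The essential step is this subtraction at each gene's length:

corrected z = run-on z − (run-on curve − ChIP curve).

Then I'll multiply by the original log2 run-on standard deviation, add back the mean and undo the log.

If long genes carry a larger share of arrested polymerases, some of the slope is real and I'll have raised them too far. I'll therefore present the corrected medians as my main comparison, with the uncorrected medians on the same slide.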